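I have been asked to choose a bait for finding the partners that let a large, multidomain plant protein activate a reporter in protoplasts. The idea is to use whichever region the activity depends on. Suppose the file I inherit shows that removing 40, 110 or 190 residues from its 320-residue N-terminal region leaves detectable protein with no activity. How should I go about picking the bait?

None of these constructs lacks the entire region, so their failures could reflect one shared defect. In a large viral protein in cultured cells, deleting further can partly restore function. That is only a risk for my plant protein, but checking is cheap. I will remove all 320 residues and compare two clones with wild type, empty vector and a failed truncation, with a blot. If the remainder reproducibly works, it becomes my bait. I will favor the N terminus only if the remainder accumulates, appears folded and fails a second endpoint too.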